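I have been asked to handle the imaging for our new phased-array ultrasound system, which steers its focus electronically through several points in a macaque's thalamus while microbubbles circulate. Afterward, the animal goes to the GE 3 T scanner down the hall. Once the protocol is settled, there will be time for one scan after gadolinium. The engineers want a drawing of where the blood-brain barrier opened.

A quick tracing on our usual MPRAGE-type scan would probably come out too small, because faint leakage gets lost in the strong gray-white contrast. Plain spoiled gradient echo would even out the tissue, but I could then end up tracing bright vessels too.

I need dark blood as well, so I will use T1-weighted 3D variable-flip-angle turbo spin echo, which is T1 CUBE here and T1-SPACE on Siemens. Moving blood fades along the echo train, whereas escaped gadolinium stays put and stays bright.

I will start from the T1 preset with TR 700 ms, TE near 6.4 ms and 0.5 mm isotropic voxels, giving 0.1 mmol/kg on a fixed schedule. After registering to pre-contrast anatomy, I will trace along the beam paths in three planes, excluding slow veins and choroid plexus.

Experience differs between labs, and I cannot assume this transfers to our scanner. My pilots must show dark large vessels and a clean opposite thalamus. I will also add gradient echo to those sessions, alternating the order, to see which shows leakage better.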